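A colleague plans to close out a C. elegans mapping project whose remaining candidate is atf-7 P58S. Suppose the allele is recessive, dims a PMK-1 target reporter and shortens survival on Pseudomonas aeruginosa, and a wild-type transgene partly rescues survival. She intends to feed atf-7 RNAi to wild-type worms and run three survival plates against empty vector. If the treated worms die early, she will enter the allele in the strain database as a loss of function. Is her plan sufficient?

The plan needs the same RNAi in the mutant. P58S passes all her tests, yet it is a gain of function whose product holds target expression down. Wild-type worms do survive worse after knockdown, so her plates would encourage the wrong entry.

She should feed atf-7 RNAi or empty vector to L4 animals of both genotypes, then score the progeny for fluorescence and survival separately. In P58S, knockdown restores the reporter and partly improves survival. Removing a protein that was merely inactive could do neither. If nothing moves, she should verify the knockdown.

She should also examine two independent nulls, with and without the pathogen. Nulls outlive P58S on P. aeruginosa and keep roughly normal basal expression, but cannot induce their targets. If, as seems likely, PMK-1 phosphorylation turns ATF-7 from a repressor into an activator and P58S escapes it, the mutant is stuck in a normal repressing state.

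She should add the mutant plates now and enter the allele as a gain of function when she sees the reversion.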